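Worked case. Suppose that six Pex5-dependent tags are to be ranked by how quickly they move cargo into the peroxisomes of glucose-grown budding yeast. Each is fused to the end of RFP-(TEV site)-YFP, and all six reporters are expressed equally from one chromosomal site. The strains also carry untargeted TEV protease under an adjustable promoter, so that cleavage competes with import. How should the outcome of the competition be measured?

Unequal reporter abundance is the obvious threat to such a ranking, but these strains are matched for it. Less obvious is that we want the order of two events, and the first may not prevent the second. If an enzyme can be ferried across a barrier by its own substrate, the same products arise in either order, and counting them cannot recover the history.

In this case the barrier is the peroxisomal membrane, which passes folded proteins with whatever is bound to them. TEV protease probably crosses in this way and cleaves reporters that have already won the race. A whole-cell blot would understate import and draw the six tags together. Even tags about tenfold apart in import before cleavage can appear tied.

The measurement to choose is the distribution of RFP. Cleavage in the cytosol strands it there, whereas cleavage after import leaves it in the organelle.

Vary protease over roughly a hundredfold range, include a protease-free control, and image by confocal microscopy. YFP should be punctate throughout, as should RFP in the control. Select one level at which red signal is measurable in both compartments. With YFP marking the peroxisomes, obtain B, the ratio of peroxisomal to cytosolic mean RFP brightness after background correction. Convert it to the fraction imported before cleavage, f = Bv/(Bv + 1 − v), taking the peroxisomal fraction of cell volume, v, as 0.0085. A ratio of 20, for example, would give about 15%. Treat the values as approximate, since peroxisomes lie near the resolution limit, and rank the tags from highest f to lowest.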